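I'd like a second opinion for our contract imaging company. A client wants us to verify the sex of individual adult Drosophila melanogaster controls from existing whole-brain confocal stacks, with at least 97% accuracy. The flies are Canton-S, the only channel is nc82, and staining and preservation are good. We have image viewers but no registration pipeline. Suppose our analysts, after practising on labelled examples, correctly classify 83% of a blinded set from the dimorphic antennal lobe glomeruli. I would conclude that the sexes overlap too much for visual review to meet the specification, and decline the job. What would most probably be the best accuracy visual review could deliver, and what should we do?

The 83% tells me how well these analysts read antennal lobe glomeruli. It only sets a ceiling for visual review if the rest of the brain offers nothing better. Glomeruli such as DA1 and VA1v are larger in males, but their sizes vary and their boundaries are awkward to judge, so I am unsurprised by the errors. Good staining and a single strain make technical quality and genetic background unlikely explanations, and more practice on the same cue may add little.

What else does nc82 show? It cannot identify fruitless neurons individually, but it does reveal the neuropil their arbors build. Males have substantially enlarged regions in the dorsal and lateral protocerebrum, around the ring, arch and lateral junction of the courtship circuit. These involve male-specific and greatly expanded arbors, so they could alter local shape enough to be recognised against neighbouring landmarks. That would be a better visual cue than a modest size difference, and it would be less sensitive to overall brain size.

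Does lacking registration rule this out? Registration helps to discover and measure such differences, but an analyst who knows where to look can navigate by the mushroom body peduncle and lobes. Whole, well-preserved stacks should contain everything needed.

My best estimate is that trained review including these regions could reach the high nineties, plausibly meeting 97%. I am much surer that 83% is not an established ceiling than I am of that figure, which is an anatomical inference.

I would hold off declining and offer a pilot, training the analysts on protocerebral shape in labelled stacks with the glomeruli as supporting evidence. Then I would test them blind on fresh brains of known sex and accept the job if they pass. No more than three errors in 300 would support 97% accuracy with at least 95% confidence.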